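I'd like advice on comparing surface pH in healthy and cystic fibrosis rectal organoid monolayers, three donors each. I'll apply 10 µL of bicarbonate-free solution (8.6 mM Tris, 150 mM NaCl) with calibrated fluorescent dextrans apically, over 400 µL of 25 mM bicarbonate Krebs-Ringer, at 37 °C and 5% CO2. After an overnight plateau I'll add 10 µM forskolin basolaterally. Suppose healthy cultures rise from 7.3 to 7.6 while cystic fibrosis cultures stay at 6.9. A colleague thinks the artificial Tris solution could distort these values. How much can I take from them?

I first want to know how much the Tris can do. Ten microlitres contains 86 nmol, against 10 µmol of bicarbonate underneath. Carbon dioxide enters that thin layer within minutes, and overnight ion transport supplies bicarbonate, so the liquid won't remain bicarbonate-free. At 5% CO2, pH values of 6.9, 7.3 and 7.6 imply roughly 8, 19 and 38 mM bicarbonate.

With a pKa near 7.8 at 37 °C, Tris absorbs only about 1.3 mM of base between 7.3 and 7.6, while bicarbonate rises by about 19 mM. It could slow that response slightly, but it cannot create it or conceal a comparable one in the cystic fibrosis cultures. I also consider its action as a weak base entering cells, but the amount is small and has had all night to redistribute. The saline provides ordinary luminal chloride for bicarbonate exchange, and the dextrans add little buffering at tracer concentrations.

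The handling step I'd watch is measurement, since CO2 escapes readily from 10 µL. A rise of 0.3 would require CO2 to halve, though, and would also appear in the cystic fibrosis cultures. Their steady 6.9 argues against that.

I would take the values as a sound comparison: in these donors, cystic fibrosis monolayers maintain a surface about 0.4 units more acidic and lack the forskolin-induced alkalinisation, consistent with loss of CFTR-dependent bicarbonate secretion. The numbers describe this culture system and need not equal rectal pH in vivo, but the Tris should not materially distort them.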